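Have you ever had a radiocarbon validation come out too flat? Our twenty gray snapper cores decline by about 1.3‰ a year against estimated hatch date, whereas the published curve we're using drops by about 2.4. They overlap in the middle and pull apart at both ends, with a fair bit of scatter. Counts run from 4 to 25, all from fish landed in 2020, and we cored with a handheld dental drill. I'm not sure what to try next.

My first suspect is the handheld drill picking up later growth. That pulls cores toward the 2020 value, and the oldest fish have the furthest to fall, so the slope flattens. It can't lift young fish above the curve, though, so if yours are clearly high, something else is contributing.

Before spending anything, check the confidence interval on your slope. With twenty scattered points it may include 2.4, or hinge on one or two fish. If the difference holds, I'd work through these:

- Check the cores by sectioning several drilled otoliths through the hole and seeing whether it crosses the first annulus, especially in depth. Heavier cores reading low are another clue. The fix is a micromill, with a young-of-year otolith as your template.
- Get blind recounts from a second reader. Random ageing error flattens a regression around its middle, just as you describe, although it would take errors of roughly four years to explain all of yours. If readers disagree much, resolve the criteria and use an errors-in-variables fit.
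- Check that the reference suits your fish. Juvenile gray snapper use estuaries, where local carbon can shift values and add scatter relative to an offshore curve. Residuals that track core δ13C point that way, and you would then need a local reference. Even a tight published curve can differ from local fish in level or slope, so measure both against known-age juveniles from your nurseries.

For the next submission, I'd micromill any remaining partner otoliths from your four oldest and three youngest fish, and add five or so local juveniles from well-spaced collection years. If the old fish move up toward the curve, it was the drilling. If the juveniles miss the curve, it's the reference. If the juveniles fit but clean cores from old fish stay low, take overcounting seriously.

Without partners or a micromill, take other fish from the same landings and grind their otoliths down to the core by hand, checking against juvenile dimensions. I wouldn't revise any ages from the present results.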